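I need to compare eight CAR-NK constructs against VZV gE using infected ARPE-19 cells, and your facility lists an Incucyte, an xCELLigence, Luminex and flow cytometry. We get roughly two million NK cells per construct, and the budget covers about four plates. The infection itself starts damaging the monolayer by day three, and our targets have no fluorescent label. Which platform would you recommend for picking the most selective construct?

I'd use the xCELLigence. ARPE-19 cells give a strong impedance signal without labelling, NK cells contribute little, and continuous readings let you measure killing before viral damage dominates.

Use one 96-well plate to optimise infection and timing, two for the screen, and the last to confirm the best constructs with another donor. Seed about 10,000 to 15,000 targets per well, add NK cells around 24 to 36 hours after infection, and analyse the next 24 hours. Confirm surface gE by flow in parallel wells, and match any cell-associated inoculum with uninfected cells in the mocks.

Test four constructs per plate on infected and mock targets at 3:1, 1:1 and 0.3:1 in duplicate. That takes 48 wells and under 300,000 NK cells per construct, leaving room for untransduced NK cells, targets alone, NK cells alone and full lysis. Equalise CAR-positive percentages with untransduced cells.

Normalise each curve to its matching infected or mock target-only control. Rank by killing of infected cells above the untransduced NK baseline, rejecting constructs that increase mock killing. Avoid a simple selectivity ratio, which becomes unstable when mock killing approaches zero.

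Flow is the best fallback if infection makes impedance too erratic, and can measure bystander killing in mixed cultures. Incucyte would work best with labelled targets, while Luminex measures only secretion, so just freeze supernatants for the finalists.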